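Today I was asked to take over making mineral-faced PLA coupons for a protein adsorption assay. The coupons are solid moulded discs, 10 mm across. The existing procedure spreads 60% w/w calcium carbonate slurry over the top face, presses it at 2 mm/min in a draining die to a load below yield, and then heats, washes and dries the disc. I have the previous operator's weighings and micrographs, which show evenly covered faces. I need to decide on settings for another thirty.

Most people would start by reusing the existing slow programme, and that is my inclination too. I pause only because thick slurry in a draining die can cause trouble when it has to travel into a porous scaffold. At a few millimetres per minute, it seems to lose water and stiffen before entering, leaving the interior poorly coated despite reaching full load. For a porous part, I would go directly to the target force at 100–200 mm/min.

These discs are solid, though. The only surface to be coated is already touching the slurry before the plunger moves, and there are no pores to fill. Losing water simply packs the powder against that face, which is where I want it during heating. I have no reason to change the speed.

I will make the thirty at 2 mm/min with the established load and oven cycle. After washing and drying, I will weigh them and image a few faces at the centre and edge, as routine confirmation that they match the earlier coupons.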